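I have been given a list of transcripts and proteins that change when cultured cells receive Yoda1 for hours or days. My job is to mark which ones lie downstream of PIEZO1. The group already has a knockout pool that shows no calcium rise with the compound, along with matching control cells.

I'm tempted to tick everything, but minutes of calcium data can't speak for days of exposure. Even four-day effects often vanish without PIEZO1, yet some protein changes only weaken. Other groups get differing answers, so I'll check ours.

For each entry, I'll run both lines together at least three times and estimate R = log(treated/vehicle in knockout) / log(treated/vehicle in control), with its uncertainty. A strong control response with R near zero earns a tick. Before marking any remainder off-target, I need validated null clones, because some pooled cells may still have functional channels.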